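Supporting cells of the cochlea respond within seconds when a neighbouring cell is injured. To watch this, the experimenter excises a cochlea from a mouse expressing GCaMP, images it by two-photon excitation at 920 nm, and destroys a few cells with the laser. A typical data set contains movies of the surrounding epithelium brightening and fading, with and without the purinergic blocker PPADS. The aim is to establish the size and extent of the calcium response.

Some of this light may have nothing to do with GCaMP. Damaged cochlear epithelium can brighten without any indicator, presumably because ATP shrinks supporting cells and alters the tissue's optics. That signal also lasts about a minute and is reduced by PPADS, so neither duration nor drug sensitivity identifies calcium.

The essential control is to ablate indicator-negative littermates, matching age, cochlear turn, depth, laser power, detector gain and lesion size. Use several, because the signal is intermittent.

In both genotypes, subtract background from a quiet region, take F₀ from the 30 seconds before ablation, and calculate ΔF = F − F₀. Compare ΔF as well as ΔF/F₀, since dim baselines inflate ratios. Test PPADS at a fresh site within each cochlea, including drug-free pairs to control for order.

Attribute brightening to calcium when it follows cells that immunostain for GFP and clearly exceeds the negative response. Its reduction by PPADS should also be larger. Bright, sharply cellular signals are probably mostly real. Evidence on the indicator-independent signal is limited, so measure its size on your own microscope.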